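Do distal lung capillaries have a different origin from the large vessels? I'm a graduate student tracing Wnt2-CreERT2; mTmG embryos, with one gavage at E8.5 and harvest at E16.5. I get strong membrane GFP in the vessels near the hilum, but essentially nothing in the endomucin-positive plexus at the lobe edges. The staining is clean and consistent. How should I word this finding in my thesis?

Don't claim a separate origin, because those progenitors do produce capillaries. Strong GFP tells you nothing about how many cells recombined. With your driver, R26R-EYFP is dimmer but can label upwards of tenfold more cells than mTmG, despite sharing its locus.

Cross your driver to EYFP/mTmG mice and compare siblings across several litters, measuring the labeled share of live cells by flow. Then search thick, anti-GFP-stained sections for labeled endomucin-positive, VWF-negative cells. Until then, write, "Capillary labeling was not observed, although low reporter recombination prevents us from excluding a contribution."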